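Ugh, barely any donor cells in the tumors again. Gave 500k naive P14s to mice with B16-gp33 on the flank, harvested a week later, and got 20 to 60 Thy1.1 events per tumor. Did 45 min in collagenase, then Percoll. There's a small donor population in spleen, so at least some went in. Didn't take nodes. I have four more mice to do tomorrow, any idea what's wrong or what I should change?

I'd suspect limited priming of naive P14s, compounded by Percoll losses. For tomorrow's harvest:

- Skip Percoll. Mince finely, digest for about 30 minutes with collagenase and DNase, filter, and acquire everything with viability dye, CD45, CD8, Thy1.1 and counting beads. Splitting one digest with and without Percoll will show what you're losing.
- Take draining and opposite nodes plus spleen, adding CD44 and PD-1. Mostly CD44-low donors suggest poor priming, so check the tumor line for gp33 expression. Expanded, activated node cells with empty tumors suggest poor entry, poor recovery or incomplete differentiation, since established melanomas can activate cells without making them effectors. That varies by model, so check node cells for IFNγ after five hours with gp33 and brefeldin A. Few donors anywhere suggests poor transfer or rejection, so check sex and strain matching.

If priming is poor or incomplete, next time vaccinate with gp33 plus poly(I:C) after transfer, or give 1 to 2 million preactivated P14s if you only need infiltrating cells.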